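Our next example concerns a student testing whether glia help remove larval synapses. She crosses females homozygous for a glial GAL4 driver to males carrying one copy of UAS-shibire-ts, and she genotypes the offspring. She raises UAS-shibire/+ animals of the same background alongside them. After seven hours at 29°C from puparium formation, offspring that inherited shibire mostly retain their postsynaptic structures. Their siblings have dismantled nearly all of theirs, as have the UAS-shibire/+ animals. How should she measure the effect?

Most of you would start by subtracting the arrest frequency in UAS-shibire/+ animals from the frequency in animals expressing shibire. In this case, you would be right.

That subtraction goes wrong when a driver stock interferes with dismantling by itself, which can happen with repo-GAL4. But think about her cross. The mothers were homozygous, so every offspring received the driver. The siblings without shibire are therefore driver-only animals, and their junctions came apart normally. She has no hidden driver effect to remove and can proceed with the stock she has.

Let us go through the work. First, she confirms from her records that all groups grew at 18°C and entered 29°C together as white prepupae. She also checks developmental landmarks, because a generally delayed animal would keep its junctions longer.

Second, she scores the same junction throughout, at muscle 4 in segment A3. She calls the postsynaptic side arrested if Dlg forms a continuous border around the boutons and there are no filopodia. She calls the presynaptic side arrested if HRP reveals at least two distinct boutons that remain linked. These stay as two outcomes, since controls may retain some presynaptic structure after the postsynaptic side has gone.

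Third, she divides arrested junctions by scored junctions for each genotype and subtracts the higher control value from the experimental value. For the postsynaptic outcome, both controls are close to zero, so this gives essentially the answer you first proposed.

Fourth, she calculates a confidence interval that treats junctions from one animal as a cluster.

She can then report that shibire expression under this driver increases arrest by that many percentage points. Agreement from an independent glial driver would strengthen the assignment to glia, as it would in any such experiment. How much of the dismantling glia carry out, and whether they engulf anything, remain separate questions.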